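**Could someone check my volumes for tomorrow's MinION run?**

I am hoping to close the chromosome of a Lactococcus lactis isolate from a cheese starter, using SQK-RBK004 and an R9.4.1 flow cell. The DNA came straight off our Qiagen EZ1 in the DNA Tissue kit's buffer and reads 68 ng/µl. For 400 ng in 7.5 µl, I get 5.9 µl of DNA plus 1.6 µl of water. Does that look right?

**Best answer:** Your arithmetic is right, but use 2 µl of extract and 5.5 µl of nuclease-free water instead. EZ1 elution buffer is reported to inhibit rapid library preparation above 2 µl per reaction, with sodium azide the suspected cause, and you would be adding nearly triple that. The smaller volume gives you 136 ng. Roughly 125 ng can close a bacterial chromosome, so accept the shortfall and skip cleanup. The limit is unconfirmed, so if you have a spare barcode, run your original mix alongside and compare read yields.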